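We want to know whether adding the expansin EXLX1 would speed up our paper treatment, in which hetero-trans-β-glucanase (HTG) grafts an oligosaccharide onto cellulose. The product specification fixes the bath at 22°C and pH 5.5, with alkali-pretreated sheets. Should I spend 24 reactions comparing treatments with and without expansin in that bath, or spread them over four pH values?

Your bath sits at the enzyme's optimum, and tests under easy conditions can miss what emerges under strain. Bonds between membranes, for example, can seem immobile at rest yet move when a blister pulls on them. Similarly, EXLX1 stimulates HTG insignificantly at 5.5, although it helps at 4.5 and, more moderately, at 6–6.8.

That misleads people only when they extend a negative result to other conditions. Your specification rules out any other pH, so even a large benefit at 4.5 could not change your decision.

Take the first option. Run twelve reactions with expansin and twelve with matched buffer in the specified bath, adding your usual inactivated-enzyme blanks. Estimate the difference in grafting rate with its confidence interval, and adopt expansin only if the gain justifies its cost.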